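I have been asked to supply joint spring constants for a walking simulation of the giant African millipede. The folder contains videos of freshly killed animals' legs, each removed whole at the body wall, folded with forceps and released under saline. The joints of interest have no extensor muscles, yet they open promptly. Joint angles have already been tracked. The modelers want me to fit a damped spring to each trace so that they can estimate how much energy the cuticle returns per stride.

Before fitting anything, I need to see whether the recoil survives removal of the coxa and isolation of a joint. Taking a leg off eliminates pressure from the trunk, but a narrow basal segment can keep hemolymph inside. Folding then pressurizes that fluid, which reopens the joints. A damped spring might fit this motion nicely, and I would be assigning a hydraulic effect to the joint cuticle.

I will request fresh animals, relaxed with ethyl acetate vapor and held in buffered saline. Ethanol-fixed stock has shortened muscles and won't do. After examining how far the coxal opening narrows, I will film matched bends in this order.

1. I will test attached legs with and without extra trunk pressure.
2. I will detach them whole and number successive bends, since a gradual slowdown could mean leakage.
3. I will cut off the coxa. If a split-second return suddenly takes seconds, pressure inside the leg is the likely driver.
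4. I will free one joint by cutting both neighboring segments halfway along, leaving the ends open. A quick return here would support a real spring.
5. If it does return, I will sever the ventral membrane and spare the dorsal hinge. Losing extension would implicate the membrane.

If the opened legs slow sharply and single joints stay bent, the simulation probably needs a pressure term that depends on flexion, with little joint elasticity. I cannot borrow the answer from a centipede, whose similar recoil may come from its membranes.

This approach rests on sparse, qualitative evidence, and cutting injures tissue. Ratios of return times won't divide the force between mechanisms, so the constants must come from torque measured across angles at controlled pressures. The modelers should also allow for trunk pressure and ground contact during walking.

Today I can tell them only that extension is passive, independent of trunk pressure, and likely due to local fluid pressure.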